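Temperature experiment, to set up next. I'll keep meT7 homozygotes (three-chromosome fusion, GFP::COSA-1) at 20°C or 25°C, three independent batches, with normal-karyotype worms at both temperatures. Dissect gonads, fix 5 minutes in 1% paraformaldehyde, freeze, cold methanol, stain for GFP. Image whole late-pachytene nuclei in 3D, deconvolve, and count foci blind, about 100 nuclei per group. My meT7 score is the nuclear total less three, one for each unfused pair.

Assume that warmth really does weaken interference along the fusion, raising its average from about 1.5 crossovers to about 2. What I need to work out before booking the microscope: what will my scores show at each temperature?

Subtracting three assumes that each unfused pair has exactly one COSA-1 focus at both temperatures. If warmth or the fusion added foci to those pairs, I would wrongly credit them to meT7.

To mimic the whole rise, the three pairs would together need an extra focus in about every second nucleus. That is unlikely in C. elegans, where interference extends over the length of an ordinary chromosome and late-pachytene nuclei almost always have six foci, one per pair. The fusion has room for additional crossovers because it is about three times as long, so a modest weakening of interference should show there first. Homozygous meT7 also pairs and forms crossovers efficiently, giving little reason to expect a compensatory increase elsewhere. My normal-karyotype worms should stay close to six at both temperatures and would reveal any general effect of warmth. The subtraction is sound.

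I therefore expect about 4.5 foci per nucleus at 20°C and about 5 at 25°C, giving meT7 scores of about 1.5 and 2. At 20°C, most nuclei should score one or two. At 25°C, there should be fewer ones, more twos and some threes.

With a rough standard deviation of 0.6 and 100 nuclei per group, each mean has a standard error near 0.06 before batch variation. A half-focus difference should be clear across the three batches, so I can book the microscope.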